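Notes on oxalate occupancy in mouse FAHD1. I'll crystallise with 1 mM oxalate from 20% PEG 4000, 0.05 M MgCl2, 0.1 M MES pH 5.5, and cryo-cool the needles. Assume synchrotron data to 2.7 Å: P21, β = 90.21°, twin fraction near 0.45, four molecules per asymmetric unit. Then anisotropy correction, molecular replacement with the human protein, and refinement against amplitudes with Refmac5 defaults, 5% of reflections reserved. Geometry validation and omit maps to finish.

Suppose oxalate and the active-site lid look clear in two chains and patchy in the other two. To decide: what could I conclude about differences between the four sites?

With β so close to 90°, the lattice permits pseudo-merohedral twinning, and a fraction of 0.45 means each measured intensity is a nearly equal mixture of two reflections. Could I get away with ignoring that? At a few percent I might, but here almost half the signal comes from the other domain, and Refmac5 does not model twinning by default. The resulting map errors need not affect the chains equally. At 2.7 Å they could easily break up density for a six-atom ligand or a mobile lid, where occupancy and B factors are already hard to separate. Omit maps would inherit the problem, and good geometry would not rule it out.

I should choose the free set with twin mates kept together, then refine afresh against intensities with twin refinement and NCS restraints. I can then compare omit maps and crystal contacts, allowing for the greater model bias of twinned maps, and ideally check a less twinned crystal.

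As planned, I could say that oxalate probably binds, but not that the four sites differ in occupancy or lid order.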